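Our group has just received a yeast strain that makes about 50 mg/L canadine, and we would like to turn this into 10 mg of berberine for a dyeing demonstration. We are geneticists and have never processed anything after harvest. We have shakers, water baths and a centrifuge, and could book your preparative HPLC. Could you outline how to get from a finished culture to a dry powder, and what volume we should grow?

Grow 2 L. That gives about 100 mg of canadine, enough even if only a third becomes berberine and purification loses half.

Spin out the cells, extract the pellet with ethanol, and save that extract. Heat the supernatant in loosely covered flasks at about 98 °C, replacing evaporated water, so air oxidizes canadine to berberine. Try 10 mL first, checking by HPLC before heating and over one to three days. Plan on about 36 hours and stop when berberine levels off, since it keeps forming long after most canadine has gone.

Cool, shake overnight with 30 g of prewashed XAD-16 resin per liter, rinse with water, and elute with ethanol. Evaporate in a hood, dissolve in 2 mL of hot water, add a few drops of 6 M HCl, and refrigerate overnight. Spin down the yellow berberine chloride, rinse with cold acetone, and dry in the dark.

Dyeing doesn't require preparative HPLC. If you fall short, dry the pellet extract and process it likewise.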